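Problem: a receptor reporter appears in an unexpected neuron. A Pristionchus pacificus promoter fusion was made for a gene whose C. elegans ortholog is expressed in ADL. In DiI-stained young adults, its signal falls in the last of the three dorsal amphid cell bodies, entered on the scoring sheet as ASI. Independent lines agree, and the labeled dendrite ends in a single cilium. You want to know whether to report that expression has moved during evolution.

Likely cause: the cell is ADL, and the scoring sheet uses C. elegans names. Homologous neurons can gain or lose dye uptake without altering the overall pattern. In P. pacificus, DiI enters the putative ADF and leaves ASI unstained, so the row most likely runs ADF, ASK, ADL.

Fix: trace the reporter-positive axon, which is the deciding evidence. Only ADL bypasses the amphid commissure to enter the nerve ring laterally and send branches up and down. Do not reject ADL for having one cilium, as that is normal in this species.

For support, stain with DiO, provided your reporter's color can be separated from it. Expect filling only in ADL and the more ventral ASJ. The two DiI cells ahead of ADL should be ASK, marked by Ppa-odr-3, and, at the front, ADF, marked by Ppa-odr-7 and ending in a bulb with two cilia.

If the axon fits, report ADL expression in both species. That assignment is well supported, whereas ADF should still be called putative. Recheck identities separately in dauers, whose uptake can differ.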